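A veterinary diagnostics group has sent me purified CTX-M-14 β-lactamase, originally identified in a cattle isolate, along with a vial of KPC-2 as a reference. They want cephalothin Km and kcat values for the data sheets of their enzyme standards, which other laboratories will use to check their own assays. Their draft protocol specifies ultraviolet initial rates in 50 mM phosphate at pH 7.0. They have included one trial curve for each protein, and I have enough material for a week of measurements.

The routine choice would be to run both proteins in the specified phosphate, but it inhibits them unequally, so the data sheets would partly describe the buffer. Competition gives Km,app = Km(1 + [B]/Ki), where [B] is buffer concentration. For KPC-2, phosphate's Ki is about 7 mM, which predicts roughly eightfold inflation. For CTX-M-14 it is about 40 mM, which predicts roughly a doubling. Their trial curves would look normal either way.

The biggest gain will come from moving to dilute HEPES. I will weigh 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA per 500 mL, and adjust to pH 7.0 with NaOH at assay temperature. This gives 10 mM buffer with 150 mM salt. I will also keep phosphate from the vials below 0.5 mM in the cuvette.

I cannot assume HEPES is inert, though. It inhibits CTX-M-14 with a Ki around 60 mM, so even 10 mM predicts a Km nearly a fifth too high. Sensitivity differs between enzymes, and the polarity of residue 237 alone will not predict it, so I will test both directly.

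For each buffer, I will make 10, 20, 50 and 100 mM solutions at identical pH. I will total I = ½Σcz² over the concentrations and charges of all ions, including counterions, and level it with NaCl so that salt effects cannot mimic inhibition. After collecting replicate saturation curves, I will fit each enzyme and buffer pair globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]). An extra-sum-of-squares F-test will show whether mixed inhibition fits better. I will also examine each curve alone, since a drifting Km with stable kcat points to competition.

The final protocol will use a concentration well under both enzymes' Ki values. Each sheet will list buffer, concentration and salt, because other laboratories must match all three.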